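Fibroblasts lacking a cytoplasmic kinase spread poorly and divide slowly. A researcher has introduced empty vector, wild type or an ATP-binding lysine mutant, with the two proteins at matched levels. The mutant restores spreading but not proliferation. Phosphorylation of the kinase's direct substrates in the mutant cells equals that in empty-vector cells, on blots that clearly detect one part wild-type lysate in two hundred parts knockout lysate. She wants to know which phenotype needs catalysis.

Start with what produces each measurement. Write a phenotype as P = B + S + f(a). Here B is the knockout baseline, S is the contribution of the protein's physical presence, and f(a) is the response to kinase activity a, with f(0) = 0. Additivity is a simplification, but it shows the logic.

Empty vector gives B, and wild type gives B + S + f(1). Subtracting the baseline and scaling to wild type gives, for a structurally intact mutant:

R = (mutant − empty vector)/(wild type − empty vector) = (S + f(a))/(S + f(1)).

Rescue therefore reveals S only when f(a) is negligible. That condition can fail when a mutant keeps some activity and the response saturates early. LKB1 K78I, with reportedly about 10% activity, can restore transcription and anti-PD-1 sensitivity without slowing tumor growth. There one needs an inactive allele such as D194A, whose expression profile resembles the knockout.

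Here, however, substrate phosphorylation is at baseline in these very cells, on an assay that detects about half a percent of normal signal. The mutant has been shown to be inactive for practical purposes. We can take f(a) as zero, leaving R = S/(S + f(1)), and no further allele is needed.

The ordinary analysis follows. First, calculate R separately for spreading and proliferation, with uncertainty from the replicates. Second, read a value near one as support for kinase independence and a value near zero as a requirement for activity. Third, confirm normal localization and partner binding, as for any failed rescue, because structural damage could remove S. Rescue of proliferation by a constitutively active substrate would add support.

She can report that spreading appears kinase-independent and, given an intact protein, that proliferation requires catalysis.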